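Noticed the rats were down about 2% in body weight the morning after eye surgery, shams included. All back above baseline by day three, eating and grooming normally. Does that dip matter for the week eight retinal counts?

No, that dip shouldn't affect your week eight counts. Losing 2% overnight is routine after anaesthesia and surgery, because rats eat and drink a little less. Yours recovered promptly, and the shams did the same, so it is already controlled for in your comparison.

There's no need to exclude any animals or adjust the analysis. Keep the weights in your records and carry on weighing weekly, which is easy to do alongside pressure checks.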